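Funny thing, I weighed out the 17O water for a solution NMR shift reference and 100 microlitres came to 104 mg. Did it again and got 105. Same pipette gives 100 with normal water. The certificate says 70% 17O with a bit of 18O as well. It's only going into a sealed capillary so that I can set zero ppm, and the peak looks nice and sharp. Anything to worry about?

No, that's just what it should weigh. Water made with 17O has a molar mass of about 19 rather than 18, and the molecules take up practically the same volume. At 70% enrichment it is therefore about 3.9% denser, which makes your 100 microlitres about 104 mg. Each percent of 18O adds another 0.1 mg or so, and that, with ordinary pipetting scatter, comfortably covers the 105.

The enrichment makes no practical difference to the shift, so seal the capillary and call the peak zero. Flame sealing is best for a reference you want to keep. Spin the liquid to the bottom first and keep that end cool, so you don't boil off expensive water.

Temperature is the main thing to keep consistent, as the water signal moves by roughly 0.05 ppm per degree. Let the capillary equilibrate for five to ten minutes and record the temperature with your shifts. If you need a lock, keep the deuterated solvent outside the capillary, because D2O resonates about 3 ppm below H2O and mixing them would move your zero.

The signal will be enormous, nearly 2,000 times that of ordinary water, so check the receiver gain. If it swamps your sample, run the reference separately under the same conditions, or make a second capillary diluted to about 1% with ordinary water. Close the stock vial tightly, since it slowly exchanges with moisture in the air.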